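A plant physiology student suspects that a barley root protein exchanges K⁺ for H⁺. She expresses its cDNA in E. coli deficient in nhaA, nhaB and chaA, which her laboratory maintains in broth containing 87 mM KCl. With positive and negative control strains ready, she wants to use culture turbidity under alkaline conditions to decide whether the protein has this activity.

**1. Which conditions should she choose?**

She should use tryptone and yeast extract without added KCl, buffered at pH 8.0 with 100 mM HEPES–Tris, and read OD600 after 24 hours at 37 °C.

**2. Why not keep the KCl and raise the pH?**

Added potassium lets negative controls grow at pH 8.0. Raising it to 8.5 stops them, but can also stop cells with real antiporters.

**3. Would no growth settle the question?**

It would not. These conditions are little tested, and her protein might need more potassium, so she should retest with 87 mM KCl.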